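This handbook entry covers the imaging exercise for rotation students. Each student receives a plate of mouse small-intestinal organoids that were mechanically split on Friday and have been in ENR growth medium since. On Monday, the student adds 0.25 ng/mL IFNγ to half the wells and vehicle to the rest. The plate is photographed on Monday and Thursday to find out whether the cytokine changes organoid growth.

1. Dose on Monday as scheduled. Low-dose IFNγ reduces establishment when it reaches fragments within minutes of disruption, but 90 minutes of cytokine-free recovery avoids this. These cultures have had three days, so no extra wait is needed.
2. Refresh on Wednesday and finish on Thursday. Three days of exposure is short of the five that can deplete stem cells.
3. Compare treated and vehicle wells in the usual way, using area for growth and number for survival, since the organoids were established before treatment.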